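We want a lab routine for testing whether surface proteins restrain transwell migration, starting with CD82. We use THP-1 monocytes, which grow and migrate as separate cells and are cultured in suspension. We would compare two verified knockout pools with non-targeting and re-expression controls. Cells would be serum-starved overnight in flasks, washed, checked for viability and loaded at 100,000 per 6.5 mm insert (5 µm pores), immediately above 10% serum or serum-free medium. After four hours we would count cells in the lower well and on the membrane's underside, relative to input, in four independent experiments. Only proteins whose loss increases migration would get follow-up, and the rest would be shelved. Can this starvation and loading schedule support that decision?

Since negatives get shelved, I need to know whether this schedule could hide a real increase in migration.

I'll start with crowding. A 6.5 mm insert has about 33 mm² of membrane, and 100,000 cells roughly 12 µm across cover about 11 mm². That is a third of a monolayer, so faster cells shouldn't be trapped behind a pile.

Loading straight into the assay means settling uses some of the time. At a few micrometres per second through about 3 mm of medium, that takes 10 to 20 minutes, which is little out of four hours. Serum will leak upward, but proteins diffuse only a millimetre or so in that period, and the lower well is a large reservoir. I expect the gradient to weaken but persist. Cells must also squeeze through pores less than half their diameter, which limits passive passage and makes exhausting the input unlikely. The serum-free wells and input-normalized counts would expose either problem.

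Could the preparation erase what CD82 does? With adherent cells I'd worry that harvesting would strip surface proteins or break contacts that had no time to re-form. These cells grow in suspension and migrate singly, so washing involves no protease and disrupts no established junctions. Overnight starvation might hurt one genotype more, but viability is checked before loading, and equal loading removes earlier growth differences. Four hours is too short for division to matter much with a doubling time well over a day.

Altered adhesion could keep migrated cells on the membrane, but I'd be counting both the underside and the lower well. Two pools and re-expression cover editing artefacts.

I find nothing here that calls for a change. The schedule supports deciding which proteins restrain THP-1 migration toward serum, and I would run it as planned.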